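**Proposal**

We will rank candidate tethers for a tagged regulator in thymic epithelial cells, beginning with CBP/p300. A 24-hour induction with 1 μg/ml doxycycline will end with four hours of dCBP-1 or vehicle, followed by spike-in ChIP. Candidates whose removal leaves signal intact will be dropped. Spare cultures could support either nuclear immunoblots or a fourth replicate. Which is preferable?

**Review**

The intervention could influence how much detectable material the cells make, and readouts with two inputs are easily misattributed. Bacterial efflux mutants, for example, can seem iron-starved because envelope stress also switches on the iron reporter gene hutA.

Your additional input is transgene expression, which even brief CBP/p300 degradation can increase, on evidence from one line. Additional protein might offset poorer binding and make you discard a real tether. Neither replication nor spike-ins would correct this.

Choose the blots, and quantify the tagged regulator on the full schedule. If levels differ, titrate doxycycline separately in the degrader arm to match vehicle. Drop CBP/p300 only if occupancy persists with equal protein and confirmed depletion.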